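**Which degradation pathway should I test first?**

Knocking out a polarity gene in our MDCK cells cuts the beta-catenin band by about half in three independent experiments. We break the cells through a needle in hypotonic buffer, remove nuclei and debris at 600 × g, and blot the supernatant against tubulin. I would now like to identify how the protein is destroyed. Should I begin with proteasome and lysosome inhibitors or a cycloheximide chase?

**Best answer**

People usually go straight to inhibitors and a chase, but both presume that protein is missing from the cells, and you have only shown that it is missing from the supernatant. Without detergent, your spin can remove junctional membranes and cytoskeleton as well as nuclei. If the knockout sends more beta-catenin there, you could spend months explaining degradation that never happened. Repeats and tubulin cannot reveal this.

Settle it first:

1. Lyse matched dishes directly in SDS sample buffer, boil, shear the DNA, and blot without clearing. This gives the total.
2. Break parallel cells your usual way, reserve some input, and spin the rest immediately at 600 × g.
3. Resuspend each pellet in a volume equal to its supernatant. Boil both in sample buffer and load identical volumes, because equalizing protein would misrepresent the split.
4. Calculate the sedimented fraction, p = P/(P + S), from the pellet and supernatant bands. Confirm that P + S roughly matches the equivalent input.
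5. If tubulin partitions similarly in both lines, the knockout-to-control supernatant ratio should equal the total ratio × (1 − p_knockout)/(1 − p_control). Thus, halving the share that stays in suspension halves your band with no protein lost.

If the total is lower and p is unchanged, go ahead with the chase and inhibitors, and measure the mRNA too. If the total is lower and p has also shifted, both effects are present, so run those experiments on uncleared lysates.

If the total holds and p rises, study localization instead. Image against membrane and nuclear markers, and check that both lines break equally well, since aggregates and intact cells also pellet. You can resolve smaller membranes with progressively faster spins, matched volumes and compartment markers.

There is no established correction factor for this, so determine p in several independent preparations of your own cells.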